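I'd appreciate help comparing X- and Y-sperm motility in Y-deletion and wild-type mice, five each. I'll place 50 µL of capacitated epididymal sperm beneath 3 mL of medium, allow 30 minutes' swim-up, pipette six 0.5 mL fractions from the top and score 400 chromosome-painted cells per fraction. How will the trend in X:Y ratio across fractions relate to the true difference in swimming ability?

The first thing to consider is whether sperm could sort without swimming. X-bearing sperm carry roughly 3% more DNA, but sperm settle at only around a micrometre per second, or a couple of millimetres in 30 minutes. A difference of a few percent in that rate separates X from Y by roughly a tenth of a millimetre or less, whereas your fractions are several millimetres deep and swimming speeds are tens of micrometres per second or more. The cells also start at the bottom, so sedimentation is very unlikely to create a trend.

Pipetting will carry some cells between fractions, but it does so regardless of chromosome. It can blur a real gradient without generating one. The bottom fraction will also retain the inoculum's immotile cells, so expect it to sit near the starting ratio, which you can check in an unfractionated aliquot.

The trend should therefore give the correct direction of the motility difference, with the better swimmers increasingly represented towards the top. Its slope is a relative measure of swim-up success, so it won't convert directly into a percentage difference in speed: height also depends on path straightness, the proportion motile and mixing. With 400 cells, each fraction's X proportion has a standard error of about 2.5 percentage points, so fit the trend across all six fractions and compare the per-mouse slopes between genotypes. X enrichment towards the top in deletion males, with a flat wild-type profile, would support poorer swimming by their Y-bearing sperm relative to their X-bearing sperm.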